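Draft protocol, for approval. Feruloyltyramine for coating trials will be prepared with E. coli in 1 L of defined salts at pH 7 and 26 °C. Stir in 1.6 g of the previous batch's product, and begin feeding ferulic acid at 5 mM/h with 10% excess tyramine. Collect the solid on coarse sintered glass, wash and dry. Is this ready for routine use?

Comments. Recycling solid into a precipitation supplies numerous growth centres. These can split the yield into finer grains, through which liquid struggles to pass. The carried-over product would be such a seed, and at this dose it tends to block the filter. The evidence is limited, and grain size is only the probable reason. Seeding curbs supersaturation, but leaves the titer and the initial respiratory drop as they were. Revise as follows.

1. Start the feed without adding any product.
2. Allow dissolved product to overshoot to 1.4–2 mM and precipitate on its own.
3. Wait out the 50–60% dip in CO2 output, which should end within five hours.
4. Vacuum-filter the broth fresh through 16–40 µm glass, wash with 30–50 mL of 2% HCl, and dry.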